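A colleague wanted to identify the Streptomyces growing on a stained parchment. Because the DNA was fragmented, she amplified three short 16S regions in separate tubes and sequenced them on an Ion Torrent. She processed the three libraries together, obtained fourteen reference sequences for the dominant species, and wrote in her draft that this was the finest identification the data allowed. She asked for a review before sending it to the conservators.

The claim needs three more runs, one for each region alone. Joint reconstruction fits read counts and assumes that a reference contributes equally to each region it amplifies. If one tube overamplified this species, references predicted to amplify only there may have been added to absorb the excess. Ion Torrent read errors can also recruit close relatives. Additional regions often improve average resolution greatly, but an individual species can still lose.

She should rerun the whole community per region with unchanged settings. In all four outputs, she should collect every group assigned to the species, divide each group's frequency equally among its references, and normalize these shares within the species to give p. The effective candidate count is exp(−Σ p ln p). The draft should give all four counts and provisionally adopt the list with the lowest.

If that list comes from one region, she should inspect regional read counts and the extra references' primer matches. Since narrower does not guarantee correct, the candidates also need checking against the other regions' reads.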